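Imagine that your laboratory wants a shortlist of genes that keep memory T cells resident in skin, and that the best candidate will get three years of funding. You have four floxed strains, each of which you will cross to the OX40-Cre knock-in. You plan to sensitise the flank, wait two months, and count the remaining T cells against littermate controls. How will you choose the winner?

Don't rank those counts yet. This Cre switches on a Rosa26 reporter in healthy epidermis and hair follicles, and I'd suspect it of cutting your alleles there too. Your winner might simply be a gene that keratinocytes need. For each strain, sort keratinocytes, T cells and B cells from healthy mutants and littermates, and quantify deleted and intact alleles by PCR. A deleted band from whole skin doesn't prove germline deletion. Where keratinocytes are recombined, my first try would be mutant marrow in irradiated Cre-negative hosts, alongside control marrow. Hold the funding until you know whose gene was lost.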